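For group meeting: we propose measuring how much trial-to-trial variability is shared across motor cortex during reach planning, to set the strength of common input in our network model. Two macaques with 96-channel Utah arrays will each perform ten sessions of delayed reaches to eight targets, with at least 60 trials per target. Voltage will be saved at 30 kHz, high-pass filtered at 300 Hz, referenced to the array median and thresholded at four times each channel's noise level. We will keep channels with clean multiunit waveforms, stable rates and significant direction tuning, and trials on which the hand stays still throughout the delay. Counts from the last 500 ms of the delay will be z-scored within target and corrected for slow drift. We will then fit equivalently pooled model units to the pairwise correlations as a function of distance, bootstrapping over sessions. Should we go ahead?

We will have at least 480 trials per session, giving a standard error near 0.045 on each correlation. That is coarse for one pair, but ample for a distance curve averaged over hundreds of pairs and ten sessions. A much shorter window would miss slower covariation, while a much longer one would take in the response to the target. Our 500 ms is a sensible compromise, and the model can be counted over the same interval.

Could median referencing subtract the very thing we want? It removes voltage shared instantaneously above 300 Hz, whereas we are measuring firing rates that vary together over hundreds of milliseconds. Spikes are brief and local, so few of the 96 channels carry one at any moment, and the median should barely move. By the same logic, the median will barely respond to background shared by just one patch of electrodes. Would anything later in our pipeline distinguish that from shared firing? It could trigger simultaneous crossings, which z-scoring and drift correction would leave in the counts. Mostly genuine channels would pass our waveform and tuning criteria, and more sessions would only make the bias more precise. Because true correlations are probably small, even modest contamination could substantially overstate common input, although its size on our arrays is unknown.

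Since we are saving continuous voltage, we should go ahead with one change to detection. After referencing, we will estimate channel covariance from spike-free periods and apply ZCA whitening, which decorrelates the background while keeping each output tied to its electrode. We will then threshold and check, before fitting, that coincidences within ±0.5 ms are near chance, roughly the partner's rate times 1 ms. We will also compare whitened and original correlations at matched rates, so that lost spikes are not mistaken for removed artifacts.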